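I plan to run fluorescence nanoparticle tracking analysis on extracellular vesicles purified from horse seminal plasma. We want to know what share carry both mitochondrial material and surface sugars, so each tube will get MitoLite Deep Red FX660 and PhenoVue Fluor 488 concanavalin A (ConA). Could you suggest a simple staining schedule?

Most people would pipette both dyes in at once. With JAr cell and bovine follicular fluid vesicles, that leaves little or no MitoLite signal in particle tracking, so double positives go uncounted. Giving MitoLite a head start preserves about two thirds or more of each dye's positives.

Begin there for seminal plasma, checking each channel's positive fraction against a matched single stain. Incubate with MitoLite alone in the dark at room temperature, taking one hour as a provisional interval. Then add ConA without washing and finish at two hours overall.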